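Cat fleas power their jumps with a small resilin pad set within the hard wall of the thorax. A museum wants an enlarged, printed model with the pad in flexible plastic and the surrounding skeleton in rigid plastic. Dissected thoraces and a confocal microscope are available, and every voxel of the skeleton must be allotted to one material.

Sorting voxels requires a signal that differs between materials. Both resilin and chitinous cuticle can emit blue at 405 nm, so blueness risks making rigid parts flexible. It follows that contrast must be added. Apply Acridine Orange overnight at 0.01 mg/ml in PBS containing 1% Triton X-100. Voxels bright at 520–580 nm under 488 nm excitation become the pad. By elimination, other voxels emitting 410–465 nm under 405 nm excitation become cuticle. This reasoning assumes preferential staining, which is supported visually in froghoppers and planthoppers, so confirm it in fleas against ultraviolet photographs taken before staining.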